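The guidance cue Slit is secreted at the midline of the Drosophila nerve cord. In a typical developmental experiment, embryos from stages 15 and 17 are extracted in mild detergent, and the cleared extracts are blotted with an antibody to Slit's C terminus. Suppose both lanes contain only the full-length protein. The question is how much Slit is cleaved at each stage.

An absent band cannot answer this, since intact Slit may dissolve while its fragment stays behind. Findings vary inexplicably between laboratories, so check your own samples near both 80 kDa, seen without collagenase, and 40 kDa, seen after digestion. Probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage independently. If neither C-terminal band appears, blot the medium from gently dissociated embryos and a hot SDS extract of the insoluble pellet. Then compare dissociated cells with and without collagenase. A band requiring digestion suggests, but does not prove, matrix retention.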